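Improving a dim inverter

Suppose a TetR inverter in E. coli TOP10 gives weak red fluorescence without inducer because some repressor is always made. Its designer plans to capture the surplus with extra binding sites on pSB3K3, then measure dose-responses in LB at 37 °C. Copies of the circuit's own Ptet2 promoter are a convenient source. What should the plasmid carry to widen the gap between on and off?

The plasmid should carry bare tetO sites. Repeating Ptet2 gives a weaker decoy, even with an identical number of operators. Join the sites with varied 10–30 bp spacers, leave out sigma factor binding elements, and finish with a terminator. At roughly ten plasmids per cell, compare arrays of 10–80 operators against the empty backbone. Tens of sites can roughly triple a leaky inverter's fold induction, but strong decoys can reduce sensitivity tenfold or more, and a few hundred sites can flatten the curve. Select the shortest array that gives adequate switching.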